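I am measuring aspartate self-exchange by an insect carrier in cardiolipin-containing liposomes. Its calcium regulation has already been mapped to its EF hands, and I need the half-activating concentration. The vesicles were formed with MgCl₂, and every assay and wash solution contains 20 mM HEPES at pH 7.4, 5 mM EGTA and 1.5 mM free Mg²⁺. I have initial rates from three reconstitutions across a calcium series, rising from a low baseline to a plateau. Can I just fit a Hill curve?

Negatively charged liposomes rely on cations to offset their headgroups. When a low-salt buffer loses all its divalent cations to a chelator, transport can fail, and adding calcium back imitates activation. Your vesicles were formed with magnesium and have 1.5 mM free at every point, including the lowest calcium concentration. They never lose those counter-charges, so go ahead with the ordinary fit.

1. Subtract background and express each initial rate per mole of incorporated carrier.
2. Plot rates against free calcium, calculated with a program that accounts for both metals binding EGTA at your pH, temperature and ionic strength.
3. Fit v = v₀ + (vmax − v₀) × cⁿ/(Kⁿ + cⁿ), where c is free calcium, v₀ is the baseline rate, n is the Hill coefficient and K is the half-activating concentration.
4. Fit each reconstitution separately, inspect the residuals, and summarise the three estimates of K with their spread.

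Report K as an apparent value under your stated buffer conditions. You can read the rise as calcium activation without redesigning the assay.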